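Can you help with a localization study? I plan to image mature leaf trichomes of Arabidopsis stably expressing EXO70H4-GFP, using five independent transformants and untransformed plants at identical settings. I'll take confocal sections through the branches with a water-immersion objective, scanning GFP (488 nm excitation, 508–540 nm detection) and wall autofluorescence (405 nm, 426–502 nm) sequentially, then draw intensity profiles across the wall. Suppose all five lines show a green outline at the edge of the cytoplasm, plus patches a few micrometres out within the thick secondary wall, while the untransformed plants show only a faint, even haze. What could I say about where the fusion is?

Confocal imaging records any emission within the detection window, and trichome walls do fluoresce, so a green signal has to be judged against the wall's own contribution. Your untransformed plants measure that contribution at identical settings, and sequential scanning keeps fluorescence excited at 405 nm out of the GFP image. For autofluorescence to explain the patches, comparable ones should appear in those controls. A faint, even haze cannot account for distinct patches in five independent lines.

You can therefore say that EXO70H4-GFP localizes to the cell periphery, consistent with the plasma membrane or adjacent cortical cytoplasm, and to discrete sites within the thickened secondary wall. A few micrometres is well beyond the lateral resolution of roughly 0.3 µm, so your profiles should show the patches as separate peaks, outside the cytoplasmic outline and inside the wall's autofluorescent band.

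This fits an exocyst subunit working at the secreting surface, with some left behind as the wall thickens inward, perhaps in trapped pockets of membrane and cytoplasm, although that route is an interpretation.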